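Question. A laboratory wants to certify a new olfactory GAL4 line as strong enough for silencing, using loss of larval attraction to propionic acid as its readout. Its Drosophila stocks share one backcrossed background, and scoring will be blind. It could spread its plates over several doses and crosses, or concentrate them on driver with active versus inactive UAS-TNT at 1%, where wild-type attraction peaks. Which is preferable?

Model answer. Observer bias is dealt with by blind scoring.

The weakness of the concentrated design is that success means a loss of performance in the only group descended from one particular stock. Any defect that the stock brings with it will then pass for success. Here a driver too weak to silence anything could be certified on the strength of its TNT partner.

For reasons still unsettled, active UAS-TNT can apparently diminish attraction in the absence of GAL4. Backcrossing and a dose at the wild-type peak do not guarantee protection, and inactive TNT does not control for it.

The plates should therefore be spread. Cross both TNT lines to the background strain, and test their offspring and driver with inactive TNT at several doses, including 5%. Select the lowest at which all three show strong, matching attraction. Only then add the silenced larvae, running all four genotypes together, and certify the driver if they respond significantly less than both its inactive-TNT cross and the driverless active cross.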